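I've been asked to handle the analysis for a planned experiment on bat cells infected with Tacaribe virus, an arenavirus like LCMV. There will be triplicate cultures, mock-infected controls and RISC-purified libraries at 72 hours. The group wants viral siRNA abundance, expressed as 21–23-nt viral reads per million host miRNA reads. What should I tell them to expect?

I would be naming these molecules from their size alone. Whatever else fits gets the same name, and the total comes out high. I remember that in edited malaria parasites, a probable fragment of tagged Cas9 can masquerade on blots as the tagged target. The unedited parent has neither, so it exposes nothing. My mocks have that weakness too, and I could report RNA interference where there is only infection.

In LCMV, RNAs from viral 5′ ends carry a non-templated G, persist through RISC purification and seem largely independent of Dicer. Their peak is at 20 nt, with a shoulder inside my window. I'll tell the group that something similar is plausible here, but needs checking.

I'll align 18–32-nt reads locally, keeping up to three soft-clipped bases in their lengths, and inspect the commonest sequences. If they start at termini with an added G, I'll flag that class and calculate abundance both ways. I won't mask the ends, since that could discard the best siRNA candidates.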